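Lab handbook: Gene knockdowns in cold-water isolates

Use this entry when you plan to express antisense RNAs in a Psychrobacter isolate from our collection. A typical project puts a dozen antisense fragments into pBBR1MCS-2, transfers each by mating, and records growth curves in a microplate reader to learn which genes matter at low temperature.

1. Test the empty vector in your recipient before making constructs. It works in strain D2 but has failed in some other Psychrobacter. Those failures are only anecdotal, and results depend on the lab, so check directly.
2. Run pPS-BR in parallel if it is to hand, because its native Psychrobacter replicon offers a fallback. Don't build it before testing the plain vector.
3. Include no-donor and no-recipient controls, which expose resistant recipients and surviving donors.
4. Confirm that colonies are Psychrobacter and recover the plasmid, since growth alone does not prove carriage.
5. Maintain kanamycin selection, because cells that shed the plasmid escape the knockdown.

Is the shuttle certain to solve a failure? No. It replicates in DAB_AL12R and DAB_AL43BR, but your isolate may differ. An inactive replicon is the likely cause of plain-vector failure, yet transfer, restriction and selection remain possible causes.

If both vectors fail, verify transfer into a permissive host, then investigate selection and restriction. Otherwise, use the plain vector whenever it passes, and the shuttle when it alone passes.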